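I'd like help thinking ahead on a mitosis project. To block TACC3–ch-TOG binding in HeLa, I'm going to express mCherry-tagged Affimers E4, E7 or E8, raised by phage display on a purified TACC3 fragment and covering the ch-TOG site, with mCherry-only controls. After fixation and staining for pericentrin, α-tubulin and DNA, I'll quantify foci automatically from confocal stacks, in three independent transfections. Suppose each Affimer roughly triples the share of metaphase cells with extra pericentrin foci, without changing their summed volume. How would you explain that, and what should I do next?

More foci with the same summed volume suggests that existing pericentrin has been divided among more bodies. Centrosome amplification would usually add material. Segmentation could split one irregular pole or lose faint fragments, but identical settings would have to create a threefold difference, which is unlikely without a real structural change and is easily checked in the stacks.

The Affimers might also bind something else in the cell, since selection on a purified fragment does not establish cellular specificity. However, three different binders would need to share an unintended target or independently produce the same phenotype, while mCherry alone does not. A related TACC coiled coil is conceivable, but their common intended site is much the likelier cause.

The route to fragmentation is less certain. Pericentriolar material could break away from intact centrosomes, or centrioles could separate prematurely and carry it with them, perhaps during a prolonged metaphase. Both would conserve volume, and fixed pericentrin images cannot separate them.

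The best reading is that blocking TACC3–ch-TOG binding compromises mitotic centrosome integrity, most likely by fragmenting pericentriolar material. The next step is to co-stain for centrin. Extra foci without centrioles would support fragmentation, single centrioles would suggest disengagement, and more than four centrioles per cell would suggest amplification. Live imaging with a centrosome marker should then establish whether cells enter mitosis with two foci and whether splitting precedes or follows any metaphase delay. Proximity ligation or loss of spindle ch-TOG would confirm that the interaction is disrupted in these cells.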